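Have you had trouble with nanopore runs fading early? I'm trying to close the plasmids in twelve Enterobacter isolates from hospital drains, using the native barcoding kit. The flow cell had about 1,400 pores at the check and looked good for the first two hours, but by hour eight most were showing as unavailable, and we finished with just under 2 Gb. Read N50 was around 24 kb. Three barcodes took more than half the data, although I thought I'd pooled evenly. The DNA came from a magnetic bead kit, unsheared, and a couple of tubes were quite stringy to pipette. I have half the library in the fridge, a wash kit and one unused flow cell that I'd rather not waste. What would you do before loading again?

I'd wash the used flow cell and save the new one. Pores accumulating as unavailable are usually blocked, and the wash kit's nuclease often recovers many. Very long, tangled DNA is the likeliest cause, followed by polysaccharide carried through the extraction. Stringy DNA also quantifies badly, which would explain the uneven barcodes.

First, assemble what you have with Flye, or Hybracter for better plasmid recovery. Aim for 40 to 50-fold coverage, or 200 to 250 Mb per isolate. Your top three probably have enough, while the other nine average around 20-fold at best. The stored library will have the same imbalance, so reload it only if a modest top-up would finish the job.

Otherwise, make a new library from the unfinished isolates. Dilute the viscous samples, leave them at 37°C for an hour or so, and shear to about 15 to 20 kb with a g-TUBE. Several passes through a 26-gauge needle are a cheaper, gentler alternative. Duplicate Qubit readings should then agree within about 10%. Look for A260/280 near 1.8 and A260/230 of 2.0 to 2.2. If purity is poor, do another bead cleanup, or re-extract from fewer, washed cells if the isolate is mucoid. Barcode equal masses, about 400 ng each or as your protocol specifies, preferably with unused barcodes so that carryover can't mislead you.

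After washing, add storage buffer and repeat the flow cell check. A rebound to 700 or 800 pores supports DNA blockage and should be plenty. Poor recovery suggests contaminants or permanent damage, in which case use the new cell with the cleaned library only. Load the amount your kit recommends, and wash and reload when output flattens, keeping some library back for that.

Ligation libraries underrepresent small plasmids because intact circles have no ends to ligate. If those matter, use rapid barcoding for the top-up or add Illumina reads.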